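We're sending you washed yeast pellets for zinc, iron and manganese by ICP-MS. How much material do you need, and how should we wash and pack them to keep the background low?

Please aim for 10 to 20 mg dry weight per sample, roughly 50 to 100 mg wet or 40 mL of culture at OD600 1. Less can work, but manganese usually becomes limiting first. Send at least three independent cultures per condition, harvested at the same growth stage.

Spin at 3,000 g for five minutes at 4°C. Wash twice in 20 mL of ice-cold 10 mM EDTA, pH 8, to remove surface metal, then twice in cold ultrapure water. Resuspend fully each time, but work quickly to limit leakage, and finish washing before freezing. Record the OD and volume of the last suspension, since washing loses cells.

Use certified metal-free polypropylene tubes, or soak tubes overnight in 5% trace-metal-grade nitric acid and rinse thoroughly with ultrapure water. Avoid glass, metal spatulas, colored tubes and rubber seals. Wear powder-free gloves and keep them off the rims, as gloves are a common zinc source.

Collect the final pellets in preweighed tubes, remove all liquid, and ship frozen and double-bagged on dry ice. Alternatively, dry to constant weight at 65°C and ship at room temperature.

Include three cell-free tubes taken through the whole procedure, plus 10 mL of each medium and wash solution, so we can trace any background. On the sample list, give weights or OD units and flag high-metal treatments so we can run those last.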